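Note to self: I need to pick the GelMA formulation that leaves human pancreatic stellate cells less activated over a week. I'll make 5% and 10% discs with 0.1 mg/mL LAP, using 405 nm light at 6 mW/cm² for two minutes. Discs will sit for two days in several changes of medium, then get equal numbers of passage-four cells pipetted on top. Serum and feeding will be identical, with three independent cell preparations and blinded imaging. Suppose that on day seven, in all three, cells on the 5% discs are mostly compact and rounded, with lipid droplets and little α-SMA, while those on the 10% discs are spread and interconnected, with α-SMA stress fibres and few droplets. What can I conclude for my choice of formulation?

All three preparations show the same contrast under blinded imaging, with matched serum and feeding. Rounding alone could mean poor attachment, but retained lipid droplets and little α-SMA point towards a less activated state. Passage-four cells may already be partly activated by plastic, though that history is shared by both groups.

The cure gives me pause. My LAP is only 0.01%, about a third of a millimolar, and the light supplies 0.72 joules per square centimetre at a wavelength it absorbs weakly. With much more initiator or exposure, crosslinking would plateau. With less, dissolved oxygen could prevent gelation altogether. I am probably nearer that lower edge, so the 5% discs could be much softer than their nominal concentration suggests, or could even dissolve in warm medium.

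Would that produce this result falsely? If the 5% discs had vanished, cells landing on culture plastic should have spread and made stress fibres, which is the opposite of what I see. The 10% discs are unlikely to have vanished while the weaker ones survived. Two days of soaking should also reveal gross failure before seeding and remove most residual initiator and loose polymer. The cells never see the curing light, and sitting on top, they are neither confined by the network nor short of nutrients.

A very soft surface could hold cells so poorly that they become unhealthy, and stressed cells can also accumulate lipid. That seems less likely for cells still attached after a week of feeding, but it is the remaining way my choice could be wrong. Stiffness, adhesive site density and degradability all change together here, which prevents me from naming the mechanism but does not prevent me from ranking the formulations.

I will choose 5% GelMA, made with exactly this cure, and run one live/dead stain on day-seven discs to confirm that the compact cells are alive. I am fairly sure it leaves these cells less activated over a week than the 10% formulation does. That conclusion belongs to these discs as prepared, and stops short of showing full quiescence or an effect of stiffness alone.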